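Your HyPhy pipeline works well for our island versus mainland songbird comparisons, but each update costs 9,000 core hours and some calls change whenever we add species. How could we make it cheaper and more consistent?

The biggest saving is to stop refitting everything at each update. Freeze a versioned set of alignments, tree, labels and software, rerun only genes whose inputs change, and add species in batches once or twice a year.

- If you're running RELAX, use --models Minimal, which keeps the null and alternative fits and skips the expensive descriptive ones.
- Run one gene per job on one or two cores, which is usually more efficient than heavy threading.
- Keep each island lineage's closest mainland relatives and thin out distant, redundant ones.
- Add sequences to existing alignments with MACSE's enrichAlignment, so that old columns and masks stay comparable.
- Refit significant and borderline genes from three to five starting points, keeping the best likelihood for each model.

To find out why calls change, take about 50 that flipped and rerun the old inputs twice. Disagreement between those runs indicates optimisation trouble. Then run the new alignments with the added species removed: a change there implicates alignment or tree differences. What remains comes from the new species or a shifting FDR cutoff. RELAX fits one K to all test branches, so new species can tip the balance if island lineages differ in direction. For those genes, test each well-sampled island clade against the same mainland reference, leaving the others unassigned, and report them separately if they conflict.

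Some movement near the cutoff is normal, so report effect sizes with q values, and reserve "robust" for genes that survive dropping each island lineage in turn. Benchmark on 100 genes before the next full update.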